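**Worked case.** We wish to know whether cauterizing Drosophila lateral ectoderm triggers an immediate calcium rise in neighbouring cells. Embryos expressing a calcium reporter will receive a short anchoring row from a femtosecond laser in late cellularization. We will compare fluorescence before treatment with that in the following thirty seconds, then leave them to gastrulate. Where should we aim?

An anchor is being placed in tissue that will later pull on it, and weak attachments often part under load. Indeed, a row made 2–5 μm inside the cells detaches during invagination, unlike one made against the vitelline membrane. Anyone assuming continued restraint would then be studying freely moving tissue.

For that to mislead, however, some measurement must follow the release. Ours ends after thirty seconds, minutes before the flanks begin their shift. The row may well come loose, but that cannot change a signal already recorded.

Aim in the apical cytoplasm, as one naturally would, with about 200 mW and 40 ms exposures, and record the response.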